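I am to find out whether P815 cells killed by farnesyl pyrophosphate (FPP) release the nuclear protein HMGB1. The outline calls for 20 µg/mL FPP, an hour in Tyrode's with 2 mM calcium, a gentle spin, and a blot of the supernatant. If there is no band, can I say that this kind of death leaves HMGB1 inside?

I would be measuring a consequence while taking the trigger for granted. A trigger that can precipitate in its medium may never reach an effective level, leaving everything downstream negative. FPP has that tendency in calcium buffers, probably one reason why Tyrode's demands roughly 30–60 µg/mL. My empty lane might simply come from living cells.

I need to establish death first. Although it requires calcium, it starts at around 9–12 µg/mL when FPP goes on beforehand in saline. I will therefore wash twice in calcium-free PBS and set up sister wells with propidium iodide to verify killing. All the cells will get their 20 µg/mL in 0.9% NaCl for ten minutes, followed by CaCl₂ to 2 mM, and I will count the hour to collection from that last addition.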